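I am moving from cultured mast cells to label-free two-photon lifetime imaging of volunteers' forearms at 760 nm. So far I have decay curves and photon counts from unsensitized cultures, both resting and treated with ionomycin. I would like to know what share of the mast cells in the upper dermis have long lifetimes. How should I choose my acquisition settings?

Most people would start from their cultures, where long-lifetime cells are brighter, and assume those cells will be easy to find. In living dermis the order reverses. Short-lifetime cells are about 2.5 to 2.7 times brighter, so settings that just capture them can miss the long-lifetime group.

Instead, measure both groups in skin at matched depths. Keeping power fixed and safe, set exposure to pilot time × required photons / pilot photons, using the long-lifetime cells' binned counts. Put your detection threshold below their signal too, or you will underestimate their share.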